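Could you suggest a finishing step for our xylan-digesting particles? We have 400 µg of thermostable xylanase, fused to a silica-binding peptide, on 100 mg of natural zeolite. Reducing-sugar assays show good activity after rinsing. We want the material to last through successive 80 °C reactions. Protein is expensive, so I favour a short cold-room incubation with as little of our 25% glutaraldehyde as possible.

Skimping is the greater danger here. Glutaraldehyde cannot anchor protein to amine-free zeolite and must tie neighbouring enzymes together. Expect 0.5% to secure roughly half what 10% would, with even 3% falling somewhat short.

Suspend your particles in 0.8 mL of stock plus 1.2 mL of pH 6 phosphate, giving 10%. Rotate for 1.5 hours at 4 °C and rinse three times.

Few enzymes underpin this recommendation, so extract treated and untreated samples with 1 M betaine, pH 6, for three five-minute periods at room temperature. Success means the treated solid keeps its activity while the control's moves into solution.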